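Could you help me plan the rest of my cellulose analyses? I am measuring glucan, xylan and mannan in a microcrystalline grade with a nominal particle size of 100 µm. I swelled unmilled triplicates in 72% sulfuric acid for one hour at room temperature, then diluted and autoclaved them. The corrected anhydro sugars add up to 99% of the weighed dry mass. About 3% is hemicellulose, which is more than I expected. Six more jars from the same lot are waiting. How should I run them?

The standard one-hour swell has a weakness: it can leave some coarse, agglomerated celluloses partly intact, lowering glucose and exaggerating hemicellulose's share. Those grades call for ball-milling and a trial of four hours at room temperature. Your sugars, however, already account for 99% of the dry powder you weighed. There is no room for enough undissolved glucan to distort the composition, so accept the hemicellulose result and keep your one-hour procedure.

For the remaining jars, I would work as follows.

1. Mix each jar, dry a sample, and accurately weigh three portions of around 5 mg.
2. Pipette 50 µL of 72% (w/w) sulfuric acid onto each portion and stir until all the powder is wet.
3. Let the tubes stand for one hour at room temperature, mixing as you did before.
4. Add 1.45 mL of water with care. Autoclave for an hour at 121 °C, putting sugar recovery standards in the same load so that they experience the same heating.
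5. Cool and centrifuge the tubes, glance at the bottoms for solids, and run the supernatants on your usual instrument.
6. Multiply each sugar concentration by the hydrolysate volume and any dilution factor. Convert to polymer mass with 0.90 for glucose and mannose or 0.88 for xylose. Divide by the fractional recovery of the matching standard and by the dry sample mass, then multiply by 100.
7. Tabulate the mean and spread for each polymer, together with the total on that same dry-mass basis.

The last percent is within ordinary analytical error for portions this small. Even if all of it were glucan, your hemicellulose figure would still round to 3%. Particle size alone gives you no reason to add milling or three more hours when recovery is already complete, and jars from the same lot should behave alike.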